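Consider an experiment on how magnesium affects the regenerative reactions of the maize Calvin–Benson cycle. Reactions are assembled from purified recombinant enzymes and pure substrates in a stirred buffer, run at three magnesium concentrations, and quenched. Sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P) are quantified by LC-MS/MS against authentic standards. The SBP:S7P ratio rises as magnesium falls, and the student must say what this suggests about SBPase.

Calculate SBP:S7P directly from the calibrated totals, and compare it across magnesium concentrations. Use molar amounts from reactions quenched at the same time, check the usual blanks, and report the spread among independent replicates. A rise in substrate relative to product suggests that SBPase has slowed relative to the reactions around it.

Totals need more care when they come from maize or cassava leaves. There, much of the apparent SBP stays unlabelled in ¹³CO₂, because it is either a pool outside the cycle or another compound that the instrument cannot distinguish. Standards reveal neither, so the analyst must measure the fraction that labels or show that the conclusion holds without SBP.

These reactions, however, contain only purified enzymes and known substrates in one mixed solution. There is no compartment to hold SBP apart and no leaf extract to contribute an unknown compound. The maize origin of the enzymes therefore calls for no labelling step.

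As always, the ratio describes a balance between reactions. Whether SBPase controls assimilation in a leaf is a separate question.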